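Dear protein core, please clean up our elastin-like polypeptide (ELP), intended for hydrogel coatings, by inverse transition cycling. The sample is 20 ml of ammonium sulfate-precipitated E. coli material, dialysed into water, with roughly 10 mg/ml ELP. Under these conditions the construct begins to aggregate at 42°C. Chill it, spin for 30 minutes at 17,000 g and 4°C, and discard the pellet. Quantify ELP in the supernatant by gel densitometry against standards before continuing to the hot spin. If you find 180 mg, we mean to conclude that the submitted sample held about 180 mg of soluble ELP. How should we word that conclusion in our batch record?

The first thing we should ask is whether the cold spin could throw away ELP that was really soluble. At 4°C we are 38 degrees below the transition, and that transition was given for these conditions, so we aren't borrowing a value from another buffer or concentration. Leftover ammonium sulfate would lower it, but the sample has been dialysed, and any remaining effect is already included in the 42°C figure. A slightly warm rotor would come nowhere near closing that gap.

Could some ELP still be trapped in the pellet after the earlier precipitation? A little might be tangled up with denatured host protein, but dialysis and chilling give reversible aggregates a good chance to dissolve. Whatever stays behind is reasonably counted as insoluble, and our claim concerns only soluble material. The liquid wetting a small pellet costs us little out of 20 ml. Losses in the hot spin don't enter into it either, because we measure before that step.

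That leaves the measurement. Host proteins would inflate a total protein assay, but densitometry lets us read the ELP band separately. ELPs can bind stain quite differently from ordinary proteins, so the number depends on the calibration, though nothing here suggests the standards are unsuitable, and naming them is part of a normal record. We would have about 9 mg/ml against a rough starting estimate of 10. That difference is within ordinary densitometry error, so we have no missing 20 mg to explain.

We can be confident in the conclusion as intended, and record: "The submitted 20 ml sample contained approximately 180 mg of soluble ELP, determined by gel densitometry against [standard used] on the supernatant after centrifugation at 17,000 g for 30 minutes at 4°C, before the hot spin."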